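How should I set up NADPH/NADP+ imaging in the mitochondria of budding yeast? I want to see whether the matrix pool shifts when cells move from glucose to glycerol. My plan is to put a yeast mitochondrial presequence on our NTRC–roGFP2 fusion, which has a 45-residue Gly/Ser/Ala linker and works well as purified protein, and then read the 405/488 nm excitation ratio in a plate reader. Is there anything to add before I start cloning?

Image the cells to see where the sensor ends up before you collect any plate readings, and include a version with a 30-residue linker. A plate reader cannot tell you which compartment is glowing, and good behavior as purified protein says nothing about delivery.

In HeLa cells, your 45-residue fusion fluoresces in the cytosol despite carrying a mitochondrial presequence, probably because it is not imported. The 30-residue version reaches the mitochondria and responds essentially the same to NADPH in vitro. Yeast with a different presequence may behave differently, but the same failure would have you reporting a cytosolic response to glycerol as a matrix response.

Build both versions in the same vector with the same presequence, and compare each with a mitochondrial marker. Add protease protection if you need proof that the protein is inside. Should targeting fail, try a shorter linker before altering its composition or swapping the presequence.

Start the plate assay with a construct that you have seen in the mitochondria, taking the 30-residue version as your first candidate.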